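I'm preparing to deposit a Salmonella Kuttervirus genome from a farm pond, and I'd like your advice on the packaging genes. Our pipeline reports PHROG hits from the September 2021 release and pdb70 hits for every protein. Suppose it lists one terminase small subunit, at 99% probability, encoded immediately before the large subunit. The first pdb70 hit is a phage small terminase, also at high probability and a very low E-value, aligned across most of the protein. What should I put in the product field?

Put "terminase small subunit", just as PHROG gives it.

A copied name needs a second look when something in the annotation contradicts it. The typical warning is a normally single role appearing twice, such as an extra small terminase far from the large subunit. Then the extra protein's structural hits and neighbors may point to a different job, and a high PHROG score cannot settle the matter, because it measures resemblance to a family whose name could be wrong.

Your genome has just one protein with this label. Its gene is in the usual place beside the large subunit, and the structural hit you already have gives the same function over most of its length. That is much more than a match to one small domain. The name, position and structure all agree, so there is no competing function to consider and no further search to run.

Copy the label into the product field, cite the PHROG release in your methods as you normally would, and go ahead with the deposit.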